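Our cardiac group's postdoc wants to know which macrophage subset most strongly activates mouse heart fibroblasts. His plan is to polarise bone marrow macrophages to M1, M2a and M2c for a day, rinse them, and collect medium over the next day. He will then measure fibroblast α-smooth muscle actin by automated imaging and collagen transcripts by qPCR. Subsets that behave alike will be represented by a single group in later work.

The plan cannot justify merging groups, because it samples only what macrophages release after rinsing. When macrophages from a human monocytic line are tested on dermal fibroblast gels, medium from the polarisation day produces subset-specific compaction, whereas the next day's medium produces no clear differences. The few fibroblast genes that differ between treatments also change with the collection. That does not establish the same behaviour in mouse marrow and heart cells, but it is good reason to examine both windows.

The main revision is cheap. He should keep the 0–24 hour supernatant as well as the 24–48 hour one, and hold serum constant across treatments. He should also set up cell-free wells containing each subset's polarising agents and incubate them for 24 hours. LPS plus IFN-γ changes dermal gel compaction by itself, so any cardiac response to early medium might partly reflect carryover.

He can then run imaging and qPCR on early, late, agents-only and plain media, judging each readout separately. Where late medium tells the subsets apart, it will serve. Where only early medium does, and the agents fail to imitate it, he should test the early factors on their own.

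To do so, he can measure three early batches and prepare recombinant mouse factors at each subset's mean levels. The approach is borrowed from compaction assays, so it needs checking here, particularly as it omits vesicles, lipids and proteins outside his panel. For that check, he should spike a portion of each cocktail with his polarising doses, such as LPS at 100 ng/mL and IFN-γ at 20 ng/mL for M1, IL-4 and IL-13 at 20 ng/mL each for M2a, and IL-10 at 50 ng/mL for M2c. The cocktail gains support only if this resembles early medium more closely than the agents alone do.

He should go ahead with both collections and keep all three subsets until that comparison is complete.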